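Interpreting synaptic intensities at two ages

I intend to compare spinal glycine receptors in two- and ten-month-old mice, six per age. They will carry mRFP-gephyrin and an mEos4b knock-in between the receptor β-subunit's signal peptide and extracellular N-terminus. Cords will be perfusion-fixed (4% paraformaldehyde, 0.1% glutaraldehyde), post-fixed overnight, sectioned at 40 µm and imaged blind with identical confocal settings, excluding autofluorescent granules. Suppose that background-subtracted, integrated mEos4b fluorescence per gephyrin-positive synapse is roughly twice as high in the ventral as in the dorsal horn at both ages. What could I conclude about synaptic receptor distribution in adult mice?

I first need to know whether green fluorescence tracks receptor number. A knock-in tags the β-subunit under its own promoter, and this subunit anchors glycine receptors to gephyrin, so the label is on the right population. With the same genotype throughout, integrated signal should scale with the number of heteromeric receptors, provided each tag is equally bright in both horns.

Could fixation upset that? Glutaraldehyde can dim fluorescent proteins and add background, but mEos4b was engineered to tolerate harsh fixation, and 0.1% is modest. Both horns share the same perfusion and section, and the overnight post-fix should even out local differences. To create this result, dorsal tags would have to retain only half as much fluorescence as ventral ones, and I see no reason for that. Background subtraction and granule exclusion also deal with most of the lipofuscin in older motor neurons.

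I also wonder about energy transfer to mRFP, which could dim the green signal according to gephyrin packing. Halving it would require separations of roughly 5 nm. Here mEos4b is extracellular and mRFP is cytoplasmic, with the receptor's extracellular domain and the membrane putting them roughly 10 nm or more apart. Transfer falls with the sixth power of distance, so it should be negligible.

I would therefore conclude that gephyrin-positive synapses in the ventral horn hold, on average, about twice as many β-containing glycine receptors as those in the dorsal horn, and that this difference is present at two months and still there at ten. That describes relative receptor content per synapse, averaged over each region's mix of glycinergic, mixed and GABAergic contacts. It need not mean tighter packing, since larger synapses at the same receptor density would give the same result.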